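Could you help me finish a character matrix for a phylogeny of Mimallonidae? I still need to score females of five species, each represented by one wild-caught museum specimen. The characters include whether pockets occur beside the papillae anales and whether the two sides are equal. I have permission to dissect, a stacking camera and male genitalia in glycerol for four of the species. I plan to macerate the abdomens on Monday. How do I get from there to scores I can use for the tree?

The usual approach is to clean, extend and then photograph, but it can alter what you are scoring. Those pockets may contain loose setae, apparently acquired from males, and extension can push most of them out. An emptied pocket is easily overlooked, and an equal pair looks unequal if only one stays filled. Your tree could end up reflecting your handling.

Start with the males. Disturbing them as little as possible, photograph any stout, detachable setae at the valve bases, in membranous pockets or in the glycerol. Then switch to fresh tools and dishes, and lower each macerated female abdomen into water.

The next step matters most. While the terminalia are still retracted, unbrushed and unflushed, make publishable focus stacks from above and below, under liquid. Lift away only scales that hide the view. Write down where each pocket lies and how full it is, using the moth's own left and right.

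Now extend the softened segments gradually with rearward brush strokes, watching through the microscope. Put whatever escapes into microvials labeled by specimen and side. Retake the same views to reveal any losses and show how the pockets meet the apophyses posteriores. A female with neither pockets nor lodged material can be finished normally.

Only afterward should you clean, lightly stain and make the final images, leaving any sacs on the apophyses intact. Keep each preparation in glycerol with its recovered material, and figure both states wherever they differ.

Check the recovered setae against male and female setae for length, thickness and shape, and search the pockets for sockets indicating local growth. Score presence and symmetry from the walls on both sides, recording contents separately.

A match suggests transfer without proving conspecificity, function or mating count, and a female with empty pockets may still have mated. Support for these precautions is very limited, so let your paired images show whether anything was lost.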